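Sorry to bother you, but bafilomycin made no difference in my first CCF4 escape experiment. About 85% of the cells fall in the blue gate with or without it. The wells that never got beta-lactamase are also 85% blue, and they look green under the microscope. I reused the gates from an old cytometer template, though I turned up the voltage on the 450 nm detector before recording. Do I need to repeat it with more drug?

No, more drug won't help, because this is almost certainly a gating problem. Raising the 450 nm voltage made every cell read brighter in blue, pushing uncleaved cells into the old gate. Your no-enzyme wells show this nicely, since they look green but score as 85% blue.

You may be able to rescue the experiment from your existing files. Gate on live, single, dye-loaded cells and plot blue against green. Draw a new diagonal gate just beyond the no-enzyme population, so that about 1% or fewer are positive, and apply it to every sample. Compare median blue-to-green ratios too, as these can reveal small shifts.

If the enzyme-treated cells now separate from the controls, you can assess the bafilomycin effect. If events are piled against the top of the blue axis, regating won't recover them. In that case, repeat at the same dose, setting voltages with dye-loaded, no-enzyme cells and leaving at least a decade of room for the blue signal to rise. Include a no-enzyme well with bafilomycin, and save the settings as a new template.

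If everything is on scale but the enzyme causes no shift, you haven't detected escape yet. Check enzyme activity with nitrocefin, then try more enzyme or a longer incubation before testing the drug again.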